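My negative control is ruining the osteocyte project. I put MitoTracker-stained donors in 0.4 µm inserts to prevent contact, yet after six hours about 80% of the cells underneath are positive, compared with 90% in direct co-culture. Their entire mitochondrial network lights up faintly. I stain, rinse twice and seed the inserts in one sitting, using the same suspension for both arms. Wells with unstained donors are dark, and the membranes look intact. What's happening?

Your control is almost certainly revealing dye transfer, because you stain and seed in one sitting. Rinsing mainly removes extracellular dye, so MitoTracker keeps leaking from the donors, crosses the insert and labels the recipients' own mitochondria. Transferred organelles would usually appear as a few puncta, so your 90% is suspect too.

Stain the day before, rinse with PBS and wash five times with medium. Rest the attached donors in dye-free medium at least overnight, preferably 24 hours, then harvest and wash the pellet twice. Using 25 to 50 nM dye may also help.

Your cells may need a different interval, so collect six-hour medium from fresh and rested donors, pass it through a 0.1 µm filter and add it to recipients. Test your final rinse alongside. Staining from the rinse indicates carryover, while staining only from conditioned medium indicates ongoing leakage.

Keep the inserts, and count internal puncta in CellTrace Violet recipients by confocal, expecting much lower percentages. Dye may still pass at cell contacts, so confirm key results with mito-GFP donors. If transduction is impractical, use donors with distinguishable mtDNA and test sorted recipients by qPCR.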